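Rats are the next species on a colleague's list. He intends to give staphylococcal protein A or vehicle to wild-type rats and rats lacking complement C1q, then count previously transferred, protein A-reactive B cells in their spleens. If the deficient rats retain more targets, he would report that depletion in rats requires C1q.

That claim would be premature. In mice, protein A needs IgG, and human polyclonal IgG lifts the weak depletion of C1q knockouts to normal. Rats may differ, but a similar dependence would undermine his interpretation. He should first compare total IgG, subclasses and protein A-binding IgG between genotypes. If they differ, he should try the same human polyclonal IgG in both, retaining vehicle and unsupplemented controls. Similar sera or a lasting deficit warrant C1q add-back. If supplementation erases the deficit, he should report C1q as dispensable with that IgG, without declaring it uninvolved.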